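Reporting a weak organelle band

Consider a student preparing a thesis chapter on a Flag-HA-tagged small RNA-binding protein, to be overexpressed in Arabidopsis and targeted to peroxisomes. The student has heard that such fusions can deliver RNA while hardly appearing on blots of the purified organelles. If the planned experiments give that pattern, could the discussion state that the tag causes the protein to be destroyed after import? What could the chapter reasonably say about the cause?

Run tagged and untagged versions side by side before attributing anything to the tag. Use the same targeting signal, the same loading and the same antibody against the protein itself. This settles whether the tag matters, although it does not by itself demonstrate degradation.

The effect can be stated plainly. In Arabidopsis, overexpressed P15 with a 2xFlag-2xHA tag can deliver small RNA yet be barely detectable in peroxisomes, even with an antibody against P15, while remaining abundant in total extract. HA-tagged P19 shows this more mildly. The cause is unsettled. The tag might promote degradation in the organelle or export from it. Alternatively, only a small share of the fusion might enter, enough for sensitive RNA probes to detect its cargo. Untagged P15 with its native signal is readily detected in peroxisomes, but that is not a matched comparison.

The chapter also needs its own evidence of delivery, since a weak band alone shows neither failure nor hidden import.

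1. Purify peroxisomes in parallel from lines with and without the signal, using 20 g of unfrozen rosettes per sample, harvested after 16–20 hours of darkness. Confirm similar amounts of the marker hydroxypyruvate reductase.
2. Probe both preparations for a known cargo present in total RNA from both lines. Its appearance only with the signal demonstrates targeting-dependent delivery.
3. Load more peroxisomal protein for the fusion than for the marker, using a loading series to choose the amount. The band may still be weak.
4. If a stronger band is needed and the untagged version gives one in the matched comparison, try removing the tag first.

If neither protein nor cargo is detected, the student should write that import is unproven. If cargo arrives only with the signal, the student should keep the line, report delivery, and present degradation, export and limited entry as possible explanations for the faint band.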